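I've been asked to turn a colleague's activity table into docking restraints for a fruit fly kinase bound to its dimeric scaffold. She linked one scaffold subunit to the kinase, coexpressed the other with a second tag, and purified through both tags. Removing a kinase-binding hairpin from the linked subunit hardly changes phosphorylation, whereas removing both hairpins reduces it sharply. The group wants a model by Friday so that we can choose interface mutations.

My first impulse is to leave the linked hairpin out of the interface. That would assume her mutant was still one complex during the assay. Kinase contacts might be what keeps the scaffold assembled, even if the hairpin lies outside its dimer interface. Without them, the unlinked subunit could leave, pair into wild-type dimers and activate the kinase from solution. I could end up excluding the main contact, and every mutation we chose would inherit the error.

Before docking, I need size exclusion with multiangle light scattering on the wild type, each single deletion and the double, in her buffer at her reaction temperature. Only constructs giving one species of the correct mass will supply restraints. Any showing free scaffold dimer or roughly doubled mass get labelled as mixtures, whatever their activity.

I especially want the reciprocal deletion. If it is intact and active, the linked hairpin suffices and belongs in the interface. Rescue from solution remains a guess, which adding increasing wild-type dimer to the double deletion would test. Meanwhile, that hairpin stays unassigned.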